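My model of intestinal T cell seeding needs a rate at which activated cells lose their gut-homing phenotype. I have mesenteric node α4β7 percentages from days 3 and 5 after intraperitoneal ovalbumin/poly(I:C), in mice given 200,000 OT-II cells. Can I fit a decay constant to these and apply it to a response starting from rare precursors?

Your constant would partly describe the transfer. Starting with 50,000–200,000 cells rather than 5,000 elevates the day 3 α4β7+ fraction, opposite to what priming competition suggests. That elevation vanishes by day 5, steepening any apparent decline. Relative egress and CXCR5+ frequency are not detectably altered, so adjusting those parameters is unjustified.

Collect nodes on both days after 5,000, 50,000 and 200,000 cells. Estimate each day's bias as high-dose minus low-dose percentage, with confidence intervals, and fit the 5,000-cell data. Your existing decline cannot supply that correction.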